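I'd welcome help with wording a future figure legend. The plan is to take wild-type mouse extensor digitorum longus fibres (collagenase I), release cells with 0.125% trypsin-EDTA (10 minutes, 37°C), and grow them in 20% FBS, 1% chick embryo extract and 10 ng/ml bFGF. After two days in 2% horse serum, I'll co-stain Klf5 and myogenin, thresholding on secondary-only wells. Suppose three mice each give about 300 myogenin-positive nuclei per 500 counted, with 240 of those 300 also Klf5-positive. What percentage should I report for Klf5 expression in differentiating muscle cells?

I'd report 80%, and name the denominator: 80% of myogenin-positive nuclei were also Klf5-positive.

Myogenin is your marker for a differentiating muscle cell, so the fraction you want is 240 out of 300. The other figures answer different questions. The 300 out of 500, or 60%, tells you how much of the culture is differentiating, while 240 out of 500, or 48%, is the share of all nuclei that are double-positive. That last number isn't the overall Klf5 frequency either, since some myogenin-negative nuclei may have Klf5 too.

I do wonder what the other 200 nuclei are. Fibre preparations can carry over fibroblasts, which grow well in rich medium and could express Klf5. But to distort your figure they would have to enter the myogenin-positive count, and fibroblasts don't express myogenin. They drop out of both numerator and denominator, as do reserve cells and myoblasts that haven't begun differentiating. Culture purity could move the 60%, then, but it doesn't enter the calculation of the 80%.

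I'd say nuclei throughout, because some cells will have fused after two days in horse serum. I'd also calculate the percentage separately for each mouse and give the mean and standard deviation of those three values, since the animals are your biological replicates.

The legend could read: "Klf5 is expressed in most differentiating muscle cells. Myoblasts derived from wild-type extensor digitorum longus fibres were differentiated for two days in 2% horse serum and co-stained for Klf5 and myogenin. Klf5 was detected in 80 ± [SD]% of myogenin-positive nuclei (mean ± SD, n = 3 mice, approximately 300 myogenin-positive nuclei among 500 scored per mouse). Positivity thresholds were set using secondary-antibody-only controls."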